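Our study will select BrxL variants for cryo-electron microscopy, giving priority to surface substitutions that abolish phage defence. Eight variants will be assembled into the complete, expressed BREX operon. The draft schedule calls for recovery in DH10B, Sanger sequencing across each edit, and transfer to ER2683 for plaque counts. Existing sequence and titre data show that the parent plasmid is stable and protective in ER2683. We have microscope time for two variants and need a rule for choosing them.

The complete operon would pass through DH10B, although its stability is established only in ER2683. A cloning host can favour inactivated BREX copies, and reads across the edit would miss distant damage. Ranking by lost protection could then send harmless substitutions to the microscope.

We will therefore transform all assemblies directly into ER2683, including a parallel wild-type assembly. Several colonies per construct will undergo whole-plasmid sequencing, and only correct clones will enter the analysis.

Each variant will be assayed beside wild type, empty vector and a brxL deletion in at least three biological replicates. Protection will be calculated as empty-vector titre divided by test titre. The two verified variants with the greatest reproducible loss will go forward.

Failed builds will not count as loss of function. Varied damage in both wild-type and mutant assemblies will prompt a host change. Damage confined to a mutant will suggest an effect of that substitution, while an identical recurring error will prompt template and primer checks. Host intolerance is thinly documented, so the wild-type assembly provides our own check.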